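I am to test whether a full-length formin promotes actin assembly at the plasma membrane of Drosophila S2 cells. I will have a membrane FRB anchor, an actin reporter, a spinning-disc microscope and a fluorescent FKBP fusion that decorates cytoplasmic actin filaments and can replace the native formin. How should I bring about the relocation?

The obvious worry is that tagging cripples the formin, but a fusion that replaces the native protein is functional enough.

What bothers me is that it must act somewhere other than where it sits. A sound protein stranded on its way scores as a useless one. The channel CALHM6 can be plentiful in macrophages yet release no detectable ATP on calcium removal, probably because it hasn't reached the surface.

My formin could be stranded on its filaments, and I would then wrongly call it autoinhibited. Full-length DAAM1 barely relocates with rapamycin alone, apparently for that reason. In fly cells this is only a suspicion, so I'll pilot rapamycin with free FKBP in another colour.

If only free FKBP moves, I'll release the formin by dismantling actin. I'll start with 500 nM latrunculin A plus 1 µM rapamycin for 15–20 minutes, retuning as needed. Once actin foci appear and the fusion reaches the edge, I'll wash three times in medium with rapamycin alone and image regrowth at once, beside cells pulsed without rapamycin.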